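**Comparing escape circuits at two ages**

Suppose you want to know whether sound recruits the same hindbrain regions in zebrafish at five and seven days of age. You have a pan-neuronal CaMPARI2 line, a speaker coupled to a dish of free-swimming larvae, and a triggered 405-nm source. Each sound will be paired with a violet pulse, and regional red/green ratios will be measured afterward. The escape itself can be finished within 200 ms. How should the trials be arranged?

Start the violet pulse 750 ms after each sound. Lighting just after the movement seems more natural, since CaMPARI2 turns red only when violet light coincides with high calcium. For larval acoustic escapes, however, a pulse starting at 250 ms gives weaker hindbrain labeling that varies more between fish. Expect the later onset to give roughly one and a half to two times the enrichment in the most responsive regions, with no extra light.

Proceed as follows at each age.

1. Set the 405-nm pulse to last 250 ms. An irradiance of about 1.1 W/cm², measured at the sample, is workable.
2. Count the 750 ms from the stimulus to the start of the pulse.
3. Accumulate label over repeated trials, for example 100 stimuli spaced 45 s apart.
4. Give controls of the same age identical sounds and light, with each pulse ending as the sound begins.
5. Confirm that experimental and control groups escape at similar rates. Larvae see the light, and its timing can change their behavior.
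6. For each fish, divide each region's red/green ratio by the control median for that region.

Laboratories have obtained differing results on this timing, so check it before comparing ages. Choose your hindbrain regions in advance. In a single session, give one group pulses starting at 250 ms and another identical pulses starting at 750 ms, and normalize both to a shared pre-stimulus control.

The late advantage may arise because calcium and the indicator respond slowly, or because later light captures further swimming or arousal. An age difference should therefore be described as a difference in sound-associated activity, without assigning it all to the initial escape.

Adopt the onset that gives stronger, more consistent enrichment in your chosen regions, and hold it fixed for both ages.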